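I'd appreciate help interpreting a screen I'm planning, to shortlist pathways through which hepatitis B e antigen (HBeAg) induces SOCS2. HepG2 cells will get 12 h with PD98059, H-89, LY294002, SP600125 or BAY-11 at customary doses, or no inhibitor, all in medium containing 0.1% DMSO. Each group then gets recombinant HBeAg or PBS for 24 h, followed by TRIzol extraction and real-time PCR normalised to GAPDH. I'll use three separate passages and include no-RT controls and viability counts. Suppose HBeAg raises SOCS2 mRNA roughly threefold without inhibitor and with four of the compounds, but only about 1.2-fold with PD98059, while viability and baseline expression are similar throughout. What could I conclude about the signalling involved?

PD98059 blocks activation of MEK, upstream of ERK, and here it removes about 90% of the rise above baseline. Similar viability and baseline expression argue against toxicity or general transcriptional suppression. DMSO can affect signalling, but every group receives the same low 0.1%, and the full threefold induction occurs in its presence, so it cannot explain the difference. The other compounds give no indication that PKA, PI3K, JNK or NF-κB is needed at these doses.

You could conclude that SOCS2 induction by HBeAg is PD98059-sensitive and probably depends largely on MEK–ERK signalling in these cells. Put that pathway at the top of your shortlist.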